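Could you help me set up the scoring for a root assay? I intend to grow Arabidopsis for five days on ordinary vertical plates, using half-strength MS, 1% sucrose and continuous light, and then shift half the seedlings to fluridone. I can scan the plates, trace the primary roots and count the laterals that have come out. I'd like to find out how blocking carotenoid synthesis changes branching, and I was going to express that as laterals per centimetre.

The most useful thing you can do is mark where each root tip lies at transfer. After a move to fluridone, emerged laterals can become more numerous on the root that already existed and less numerous on the root grown afterwards. This is known for Columbia under your conditions, so with another accession, let the counts tell you the direction.

Overall density rises while the primary root slows, which makes the rise look like a length artefact. Checking totals can mislead because gains and losses cancel, and counting only new growth misses the gain.

1. Move five-day-old seedlings to fluridone, starting at 800 nM. Move the controls too, onto mock plates with the same amount of solvent.
2. Immediately mark every tip's position on the back of the plate.
3. Four days later, count emerged laterals above and below each mark.
4. Measure the length from the root–shoot junction to the mark, and from the mark to the new tip.
5. Compare treated upper zones with mock upper zones, and treated lower zones with mock lower zones. Keep the raw counts beside any densities.

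A higher count above the mark is real, since you have divided by nothing. A lower count below it may partly reflect there being less new root, so read it alongside that zone's length.

Why the extra laterals appear is unsettled. Fluridone raises root auxin, which may produce them, but existing primordia might instead emerge sooner because the slowed tip draws fewer resources. If you want to claim extra initiation, grow 12 to 15 seedlings per treatment and count on days four and seven. Suspect faster emergence if the controls catch up above the mark, and count primordia in cleared roots before saying that more were initiated.

For your present question, make the counts and lengths of both zones your main result.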